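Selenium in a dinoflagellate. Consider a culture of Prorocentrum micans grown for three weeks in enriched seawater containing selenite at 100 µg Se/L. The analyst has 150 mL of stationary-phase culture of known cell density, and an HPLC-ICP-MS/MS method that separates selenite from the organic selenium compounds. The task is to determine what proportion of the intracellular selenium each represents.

Most analysts would first rinse the cells in isotonic saline. This can leave adsorbed selenite, which is then mistaken for cell contents. Instead, wash three times by centrifugation in cold 0.6 M NaCl and 2.4 mM NaHCO₃ containing 25 mM sodium phosphate (pH 7.5). Phosphate dislodges more selenite, probably by competition, and largely preserves organic selenium. Confirm this for each species by analyzing extracts after successive washes with and without phosphate, since rinses miss whatever stays adsorbed. Selenite per cell should settle to a steady level without loss of organic peaks.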